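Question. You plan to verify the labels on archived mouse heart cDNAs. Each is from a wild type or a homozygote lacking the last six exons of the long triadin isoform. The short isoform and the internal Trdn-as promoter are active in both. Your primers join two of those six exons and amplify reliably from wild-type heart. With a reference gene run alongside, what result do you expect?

Model answer. A supposedly distinctive signal can have several sources, which matters whenever it is attributed to just one. The dye QUMA-1, for example, reports folded RNA in human cells but also stains DNA in malaria parasites. Similarly, the cardiac Trdn-as promoter makes a sense RNA that splices onto triadin's distal exons, so measuring the long isoform itself requires a forward primer upstream of that promoter.

Here, however, we ask only whether the animal possesses those exons. The extra RNA may provide most of the wild-type signal, but it is copied from the same DNA, and the deletion removes the primer sites from both transcripts. Wild types should give a product, homozygotes none, and both should amplify the reference gene. Use the distal pair as planned and score presence or absence.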